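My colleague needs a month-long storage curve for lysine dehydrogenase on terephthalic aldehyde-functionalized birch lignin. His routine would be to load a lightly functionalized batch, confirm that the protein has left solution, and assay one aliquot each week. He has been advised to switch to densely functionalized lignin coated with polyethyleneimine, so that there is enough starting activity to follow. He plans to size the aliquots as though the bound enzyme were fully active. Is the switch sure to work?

He can rely on a large improvement with this enzyme and lignin, but he will not get full activity. Dense aldehydes give roughly thirty times the activity of sparse ones, and polyethyleneimine adds two- to threefold. Recovery still falls well short of the free enzyme and trails conventional supports. The cause of the gain is unsettled, but the recipe does not depend on it.

His usual check is the weak point. Nearly all the protein binds at either density, so he could start a month's work with aliquots too feeble to show a decline.

He should incubate 0.5 g lignin, at about 1.5 mmol/g aldehyde, with 5 mL branched 60 kDa polyethyleneimine (10 mg/mL in 100 mM bicarbonate, pH 10) for 16 h. After filtering, he should reduce with 5 mL sodium borohydride (1 mg/mL) for 1 h and wash. He can then bind 5 mL enzyme (0.5 mg/mL in 10 mM phosphate, pH 8) for 1 h at 25 °C.

I recommend making the switch, assaying the washed solid on day zero, and sizing the weekly aliquots from that measured activity.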